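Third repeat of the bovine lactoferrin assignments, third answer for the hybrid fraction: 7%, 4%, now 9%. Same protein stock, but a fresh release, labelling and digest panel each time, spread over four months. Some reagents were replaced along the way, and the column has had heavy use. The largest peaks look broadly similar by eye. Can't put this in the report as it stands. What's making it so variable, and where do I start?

My best bet is inconsistent separation and integration of small hybrid peaks as the column ages, followed by variable digestion, then cleanup losses.

1. Reintegrate all three datasets with identical rules. If they converge, lock that method.
2. Run any retained labelled pools and digests together with a dextran ladder. Agreement now implicates chromatography. Replace the column if peaks have broadened or merged.
3. If only the digests differ, redigest together with fresh enzymes and known standards. Check mannosidase especially, since incomplete digestion can make oligomannose glycans look like hybrids. If you use bovine kidney fucosidase, test each lot on an unfucosylated, GlcNAc-terminated standard, since trace hexosaminidase may uncap hybrids and make them digest like oligomannose glycans.
4. If the undigested pools differ, standardise denaturation, release, labelling and cleanup.

For the report, run one triplicate preparation and give the mean and SD, noting the earlier spread. If hybrids remain ambiguous, use LC-MS with and without Endo H.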